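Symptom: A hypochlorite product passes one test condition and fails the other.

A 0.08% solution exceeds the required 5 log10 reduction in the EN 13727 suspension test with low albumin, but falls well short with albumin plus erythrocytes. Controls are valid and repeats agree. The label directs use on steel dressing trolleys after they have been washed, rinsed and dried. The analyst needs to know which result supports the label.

Use the clean result. Organic matter consumes chlorine, so this gap is expected and does not indicate a faulty assay.

Both standard loads can misrepresent a chlorine rinse destined for wounds, where peptide-rich exudate has a different chlorine demand. This product goes onto washed steel, so there is no exudate to imitate. The clean condition was designed for that use.

1. Confirm that the bacteria were in standard diluent, and that one volume was held with one volume of 3 g/L albumin for two minutes before eight volumes of product were added.
2. Check that concentration, temperature and contact time support the label directions.
3. Subtract log10 survivors from the log10 starting count in the test mixture, correcting for dilution. Verify at least 5 log10 for every required organism.
4. Record a pass under clean conditions and a failure under dirty conditions.
5. Retain the instruction to wash first, and make no claim for soiled equipment.

No additional load is needed. Continue with the usual surface testing for the claim.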